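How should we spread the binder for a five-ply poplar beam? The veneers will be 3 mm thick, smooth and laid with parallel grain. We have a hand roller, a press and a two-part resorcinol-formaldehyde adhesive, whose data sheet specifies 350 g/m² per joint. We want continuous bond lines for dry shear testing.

Choosing how many faces to coat can matter greatly when a treatment makes the wood act as its own adhesive. Poplar bonded solely with citric acid, for instance, holds well with one face treated per joint but delaminates with both fully coated, for unknown reasons.

That warning concerns a binder that relies on the wood's polymers. Your resorcinol resin cures into an adhesive layer of its own, and spreading it on both surfaces is established practice that helps to wet them.

Go ahead in the ordinary way. Mix in the hardener as directed and roll about 175 g/m² onto each mating face. Close the stack within the stated assembly time, then follow the maker's pressure and curing schedule.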